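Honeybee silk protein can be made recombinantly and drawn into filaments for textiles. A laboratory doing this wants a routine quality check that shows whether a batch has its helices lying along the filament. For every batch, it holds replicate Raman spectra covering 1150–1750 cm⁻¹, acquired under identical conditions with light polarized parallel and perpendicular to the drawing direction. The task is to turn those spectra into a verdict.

Define a band's polarization as P = (I∥ − I⊥)/(I∥ + I⊥). Overlapping signals add, so P is the intensity-weighted mean of its contributors.

Let axial α-helices supply a fraction f of the helical amide I intensity, and axial 3₁-helices the remainder. Their theoretical values give

P(amide I) ≈ 0.71f − 0.73(1 − f).

This vanishes at f ≈ 0.51. A check using only 1658 cm⁻¹ could therefore reject a perfectly aligned batch.

For the corresponding amide III fraction g,

P(amide III) ≈ −0.53g + 0.89(1 − g).

This vanishes at g ≈ 0.63 and remains positive for equal contributions. True randomness, by contrast, makes every band vanish in P.

It follows that the check needs several bands. Fit the paired spectra with shared peak profiles and unaltered relative intensities, then obtain P from heights at 1658, 1266, 1241 and 1416 cm⁻¹. Accept randomness as plausible only when all are near zero with little uncertainty. Polarized 1266 and 1416 bands reveal orientation despite a null amide I, but β-sheets alone can polarize 1241.

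These idealized equations predict signs better than magnitudes and cannot yield proportions. Whether these filaments contain both helices needs checking, for example by solid-state ¹³C NMR.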